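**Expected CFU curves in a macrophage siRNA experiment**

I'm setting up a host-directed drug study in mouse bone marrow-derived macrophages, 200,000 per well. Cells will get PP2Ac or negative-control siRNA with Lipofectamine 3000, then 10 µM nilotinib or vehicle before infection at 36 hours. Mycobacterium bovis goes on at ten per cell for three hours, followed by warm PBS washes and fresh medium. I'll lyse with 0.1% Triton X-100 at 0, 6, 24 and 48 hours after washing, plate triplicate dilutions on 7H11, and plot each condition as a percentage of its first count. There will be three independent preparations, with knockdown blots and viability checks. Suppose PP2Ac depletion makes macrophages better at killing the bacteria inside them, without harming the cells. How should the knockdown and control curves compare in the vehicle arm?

The infect, wash, lyse and plate assay is most straightforward with fast-growing bacteria that disperse as single cells. It relies on a fair starting count, on colonies representing intracellular organisms, and on consistent recovery after lysis. Each assumption needs to hold for M. bovis in transfected macrophages.

The starting count could differ because PP2Ac depletion alters phagocytosis. However, both groups receive Lipofectamine, and each is divided by its own count after washing, so a proportional difference in uptake cancels. Only a change in burden large enough to alter macrophage behaviour would distort the curves, and nothing here suggests one. The raw starting counts are still worth reporting, since they also include any killing during the three-hour infection.

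Extracellular bacteria are the next consideration, as no antibiotic follows the washes. With Salmonella, a few leftovers could overrun the well. M. bovis doubles roughly once a day even in favourable conditions, so the residue after thorough washing should remain a minority, at most softening the difference.

Recovery depends on the organism tolerating detergent and forming separate colonies. Mycobacteria withstand brief exposure to 0.1% Triton well. They do clump, but both groups share an inoculum and lysis procedure, so well-dispersed lysates should give comparable recovery.

Both vehicle curves will therefore start at 100%, and the PP2Ac knockdown curve should then run below the negative-control curve. The gap will probably be small at 6 hours and clearer at 24 and 48 hours. The knockdown curve need not fall below 100%, because colony counts reflect growth minus killing: if the control rises, improved killing may appear as a slower rise, a plateau or a decline.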